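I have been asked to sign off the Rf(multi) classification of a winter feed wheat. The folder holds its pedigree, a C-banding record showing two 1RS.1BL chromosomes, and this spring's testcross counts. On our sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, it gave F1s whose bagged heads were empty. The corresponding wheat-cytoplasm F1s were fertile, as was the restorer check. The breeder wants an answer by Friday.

Could these plants be hiding a working restorer? That is a concern when the pollen parent contributes an intact 1BS, because a functional Rf(multi) can leave the F1 nearly sterile and show itself only after a backcross. This parent, though, is homozygous for 1RS.1BL. Rye chromatin has replaced the arm that carries the locus, so there is no candidate allele for a backcross to reveal. Empty heads are exactly what I should expect, and both controls behaved properly. I will record the wheat as lacking Rf(multi) and send the answer today.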